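Probe displacement assays measure how well soap-like compounds bind bacterial surface lipids: binding frees a dye, which brightens. Yet the signal can peak and then sink as compound is added, probably because clusters of compound and lipid trap and dim the dye.

Leakage tests on intestinal cells can also bend backwards. A plant extract prepared in ethanol may damage membranes at low doses but seem gentle at high ones, possibly because the harmful components precipitate. With either material, pushing the dose upward understates the effect.

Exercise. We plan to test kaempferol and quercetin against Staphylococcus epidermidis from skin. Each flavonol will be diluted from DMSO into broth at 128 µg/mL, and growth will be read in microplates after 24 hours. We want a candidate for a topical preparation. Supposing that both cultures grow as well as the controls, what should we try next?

Solution. These water-shy compounds also face just one substantial dose, which could lie beyond their best range. Inhibition would then be missed, like the binding or leakage above, and simply adding more could confirm a false negative.

In S. aureus, some flavonols lose their hold at two to four times the minimum inhibitory concentration (MIC), for unproven reasons, while others need more than 128 µg/mL. Laboratories get mixed results, and for S. epidermidis this is only a suspicion to test.

Record "MIC not determined", then run 8, 16, 32, 64, 128, 256 and 512 µg/mL with matched solvent and compound blanks, scoring every well. If growth reappears above an inhibitory dose, repeat the series with hourly readings for 24 hours.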